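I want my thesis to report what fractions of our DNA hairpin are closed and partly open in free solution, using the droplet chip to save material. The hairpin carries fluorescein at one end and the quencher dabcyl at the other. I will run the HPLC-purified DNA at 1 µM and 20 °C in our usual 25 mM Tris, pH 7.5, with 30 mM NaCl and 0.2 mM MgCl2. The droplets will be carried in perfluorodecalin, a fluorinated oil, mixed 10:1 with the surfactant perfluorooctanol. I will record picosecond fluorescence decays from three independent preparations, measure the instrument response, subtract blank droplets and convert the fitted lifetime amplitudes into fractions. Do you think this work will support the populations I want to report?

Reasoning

Your detector will record photons from fluorescein inside droplets. The amplitudes describe the molecules that emit, and calling them free-solution fractions requires both that every conformation is counted and that the droplets leave the folding alone.

Background and instrumental blurring are reasonably covered by your blanks and response measurement. Pairing between hairpins should be modest for a typical short stem at 1 µM in such low salt. Counting is less secure, because dabcyl touching fluorescein can quench it too quickly to resolve. If 90 of 100 molecules were dark and the rest divided equally between two lifetimes, you would report half closed when 95 were.

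The droplets are the assumption that nothing in your design tests. Perfluorodecalin is very inert, but perfluorooctanol is a small alcohol, present at roughly 0.4 M in the oil if your ratio is by volume. It coats the interface and can enter the water slightly, without the protective polyethylene glycol layer of biocompatible surfactants. The DNA's charge favours water, but its aromatic labels could associate with the surfactant. Taking a 50 µm droplet as an illustration, there would be about 200 square nanometres of surface per hairpin, enough to accommodate much of your sample. Your low salt also gives the stem limited stabilisation, and a shift of only 6 kJ/mol changes an equilibrium ratio about tenfold. Blanks contain no DNA to reveal this, and all three preparations would share the distortion.

As it stands, I do not think the work will support those populations. I regard a droplet-induced shift as a substantial risk, though I cannot predict its size. Record the same solution in a small-volume cuvette without oil or surfactant, and use the chip only if the lifetimes and amplitudes agree. In that cuvette, also compare the absolute decay amplitude with an equally concentrated hairpin lacking dabcyl to estimate the dark fraction. Without those two measurements, your thesis could claim only the proportions of emitting states within these droplets.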